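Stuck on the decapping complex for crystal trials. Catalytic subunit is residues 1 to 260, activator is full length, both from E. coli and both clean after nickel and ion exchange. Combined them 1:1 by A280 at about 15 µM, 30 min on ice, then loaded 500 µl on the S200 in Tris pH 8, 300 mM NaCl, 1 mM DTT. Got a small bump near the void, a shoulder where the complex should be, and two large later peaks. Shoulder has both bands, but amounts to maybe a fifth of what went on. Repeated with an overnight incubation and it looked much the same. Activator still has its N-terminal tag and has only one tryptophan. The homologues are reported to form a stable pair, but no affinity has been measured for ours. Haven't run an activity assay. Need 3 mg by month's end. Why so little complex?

My best bet is that the complex is falling apart on the column. Two large late peaks suggest both partners are there in quantity, and the overnight result argues against slow assembly. Your 15 µM load dilutes several-fold during the run, so a micromolar affinity, perhaps weakened by 300 mM NaCl, would give just that shoulder. Try 100 to 150 mM NaCl in both sample and column, loading at 100 µM or as near as solubility allows. A larger share in an earlier peak would support this.

Next likeliest is that much of one subunit is soluble but misfolded, having been made without its partner. The void bump hints at this. To distinguish them, concentrate the shoulder and rerun it, then do the same with the recombined late peaks, both near the original concentration. A weak complex splits again, and the leftovers form a new shoulder. If the shoulder holds and the leftovers won't pair, you have a stable complex plus protein that can't bind, and coexpression is the fix.

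The tag could also be hindering binding, so cleave a small batch if it has a protease site and compare. Check the ratio on a gel too, since with one tryptophan a little nucleic acid inflates the activator's A280 considerably. A260/A280 should be around 0.6. A wrong ratio alone wouldn't leave both partners free, but a 1.5-fold excess of the smaller one helps drive assembly and separates most easily.

Given the deadline, I'd start coexpression now. Use compatible plasmids with only one subunit tagged, induce overnight at 18 °C, and run nickel followed by the S200 in 150 mM salt. Check that both bands copurify from a small culture before growing 4 to 6 litres.

If it still won't survive gel filtration and the reruns point to weak binding, mix the subunits at about 1:1.2 and set trays directly at 8 to 10 mg/ml, where even a modest affinity keeps most of it together.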